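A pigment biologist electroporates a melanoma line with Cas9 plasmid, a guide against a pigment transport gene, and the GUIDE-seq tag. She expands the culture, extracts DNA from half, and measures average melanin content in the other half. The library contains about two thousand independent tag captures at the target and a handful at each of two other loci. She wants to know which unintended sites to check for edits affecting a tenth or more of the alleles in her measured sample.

Sequence the two listed loci and the target against unedited controls, as usual. The justification follows from how tags are counted.

Let N be the number of genome copies sampled, f the fraction edited at a site, and q the chance that an edit yields a recovered tag. The expected count is Nfq. For independent captures,

P(site missed) ≈ exp(−Nfq).

This probability depends on f in the discovery cells. If the cells of interest were primary cells given Cas9 ribonucleoprotein, they would have their own fraction, f′, which need not follow the same ranking. A site could then escape discovery yet be edited in treatment. That situation calls for deep sequencing of homology predictions together with the hits in the primary cells.

Her DNA and melanin, however, come from halves of one culture, so f′ = f. The target gives Nq of at least about 2,000. With similar capture efficiency, a site at f = 0.1 should yield about 200 tags or more. Even tenfold poorer capture leaves about 20, making a miss very unlikely.

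Her existing list is therefore a sound basis for checking common edits, although it cannot exclude rare ones.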